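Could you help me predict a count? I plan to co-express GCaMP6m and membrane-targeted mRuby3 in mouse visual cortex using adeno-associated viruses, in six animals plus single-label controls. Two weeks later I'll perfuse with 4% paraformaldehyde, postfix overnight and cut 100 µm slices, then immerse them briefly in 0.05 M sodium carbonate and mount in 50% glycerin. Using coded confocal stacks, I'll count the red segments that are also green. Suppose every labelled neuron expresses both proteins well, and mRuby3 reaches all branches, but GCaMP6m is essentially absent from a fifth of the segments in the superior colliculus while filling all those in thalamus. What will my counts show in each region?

Let's put red segments in the denominator and ask what could make us misjudge either colour. Fixed GCaMP6m no longer gives us a useful calcium response, but alkali favours its bright, deprotonated chromophore, so the carbonate helps reveal protein that is there. It cannot make an empty branch green.

Could that same step change which red axons we see? mRuby3 has a low pKa, around 5, so it is already almost fully bright at neutral pH, and brief carbonate exposure after fixation is unlikely to destroy it. Even some uniform dimming would leave our fraction alone. We would need to lose segments preferentially according to their GCaMP content, and with good expression and a membrane label reaching every branch, that is unlikely.

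Could we get false green from bleed-through or a crossing axon? Our single-label controls check the first, and following segments through confocal stacks largely resolves the second. Occasional mistakes might move the count a few points, but erasing the difference would require miscalling nearly every empty segment.

So we should find about 80% of red segments also green in the superior colliculus, with about 20% red only, and close to 100% double-labelled in the thalamus.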